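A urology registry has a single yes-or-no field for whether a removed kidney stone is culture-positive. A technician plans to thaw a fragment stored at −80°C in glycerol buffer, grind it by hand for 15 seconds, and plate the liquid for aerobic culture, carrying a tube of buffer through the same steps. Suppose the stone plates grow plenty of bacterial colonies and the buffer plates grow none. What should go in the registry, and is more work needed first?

**1. When does this preparation give a misleading answer?**

The danger comes when the plates stay empty. Among frozen and thawed kidney stones that culture positive after 15 seconds of beating with metal beads, about a quarter give no growth after a brief hand grind. Even a heavily colonized stone can be missed, which is why beating is the default for such specimens.

**2. Could this stone be one of those misses?**

It could not, because it has already grown bacteria. A preparation that sometimes fails to recover organisms gives no reason to doubt the ones it does recover. Contamination is a separate concern, and the buffer that went through the same handling stayed clean.

**3. Would beating a second fragment change the entry?**

It would not. Another culture might give a different count or an additional species, but the registry asks for neither. Even an empty second plate would not cancel the growth on the first. The technician should enter "yes" and move on to the next specimen.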